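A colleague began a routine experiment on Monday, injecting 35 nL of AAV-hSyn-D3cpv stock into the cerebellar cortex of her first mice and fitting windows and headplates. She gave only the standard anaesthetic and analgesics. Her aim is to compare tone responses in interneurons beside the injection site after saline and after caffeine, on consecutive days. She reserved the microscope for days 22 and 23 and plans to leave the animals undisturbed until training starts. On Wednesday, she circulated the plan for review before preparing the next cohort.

Review: The bookings need to move to this week. Interneurons labelled this way are bright by days 3–4, but without mannitol they may be usable only until about day 6. Axonal blebbing and death could empty her field long before day 22.

With Monday as day 0, she should finish by day 5. The latest start is deadline − (sessions − 1) × spacing, which gives 5 − 1 = day 4. If the mice have recovered well, she can introduce head fixation and map cells on Thursday, then record on Friday and Saturday, counterbalancing treatment order. If they are not ready, this cohort should become a pilot. That would be valuable, since the evidence behind these dates is slight. Stacks every two to three days would reveal the first beading, swelling or loss, and future recordings should end two to three days earlier than that.

The next cohort should be handled and habituated to injections before surgery. Giving 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus, moves the provisional deadline to day 10.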